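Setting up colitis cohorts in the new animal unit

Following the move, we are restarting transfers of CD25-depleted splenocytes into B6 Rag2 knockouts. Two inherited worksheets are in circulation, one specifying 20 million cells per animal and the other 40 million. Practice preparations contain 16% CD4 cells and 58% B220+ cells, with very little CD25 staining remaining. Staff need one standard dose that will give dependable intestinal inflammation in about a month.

The weights and colon scores in this model arise from a contest between expanding effector cells and regulatory T cells (Tregs) that are regenerated inside the host. Some Foxp3+ cells lack CD25 and pass through depletion, while some conventional cells convert into Tregs and accumulate with B cell support. Given enough conventional cells, regulation wins. Choosing the larger dose for safety's sake can therefore abolish disease.

1. Add Foxp3 to the CD4, CD25 and B220 panel, because a clean CD25 plot hides residual regulatory cells. Around 1% of CD4 cells is enough to support protection.

2. Calculate each subset as viable total × fraction. Our 40 million dose carries 6.4 million CD4 cells and 23 million B cells. With residual Foxp3+ cells present, about 6 million conventional CD4 cells and 10 million B cells can protect. A pool of 2–3 million generally cannot, even with extra B cells.

3. Adopt 20 million as the starting standard, since its 3.2 million CD4 cells are close to the target of 3 million.

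4. Change the composition whenever a project requires more T cells. Deplete B cells or use purified CD4 cells, which remain colitogenic at 6–10 million. Reporter sorting to eliminate Foxp3+ cells works too, but risks deaths within the first four weeks.

5. Pilot departures alongside the standard, with necropsy fixed near day 28, because healthy recipients may never reach an endpoint. These thresholds have a narrow evidence base, doses between them are uncharted, and our new unit's flora or our depletion efficiency could shift them.

6. Bleed on days 14 and 28 to follow regulatory recovery. As loose guides for day 28, expect Foxp3+ cells at 3–4% of CD4 cells with colitis and over twice that with protection.

7. Read colon sections before declaring any group protected. Weight gain and plentiful total Tregs can conceal severe inflammation when converted Tregs are scarce. Use congenic markers if you need to distinguish their origins.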